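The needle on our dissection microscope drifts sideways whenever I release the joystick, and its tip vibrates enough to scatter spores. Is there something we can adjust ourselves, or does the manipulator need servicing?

You can probably fix both yourselves. Drift usually means loose joystick friction or a slipping needle holder, while vibration usually comes from a poorly secured needle or the bench. A loose holder could explain both, so start there.

1. Check the mounting. Snug up the holder and the screws fixing the manipulator to the microscope. Clamp the needle with as little overhang as practical, and replace it if the fiber wobbles at its glue joint.

2. Increase the joystick friction. Most mechanical models have a tension ring or screws near the pivot, which the manual will identify. Tighten about an eighth of a turn at a time until the joystick stays put but still moves smoothly. Check that no cable or cover is pulling on it.

3. Track down outside vibration. Switch off nearby centrifuges, shakers and fans one at a time, and shield the scope from drafts. If the bench is responsible, move to a sturdier one or put the scope on a heavy slab over rubber pads.

4. Check the needle and plates. A long fiber whips, and a chipped tip drops spores, so fit a short, flat-ended replacement. Use level plates dried for a day or two at room temperature, since spores wander on wet agar.

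To tell these apart, focus on the tip just clear of the agar and let go for a minute. If the joystick moves with the tip, adjust the friction. If only the tip moves, suspect the mounting. Continuous trembling points to the room, whereas shaking only after you touch the controls points to a loose or overlong needle. If the cells drift instead, secure the plate and stage.

Arrange servicing if the drift survives tightening, the movement feels gritty or has play, or a hydraulic model leaks. Avoid oiling the joint, which can worsen slipping. Before risking valuable tetrads, try moving ten ordinary cells onto a grid.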